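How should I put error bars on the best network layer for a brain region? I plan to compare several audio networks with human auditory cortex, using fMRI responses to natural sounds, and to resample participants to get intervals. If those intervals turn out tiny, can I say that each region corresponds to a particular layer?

No, because resampling never varies your similarity metric. In these data, regression and representational similarity analysis each give highly reproducible group-average assignments, but their choices agree only weakly. Tiny intervals therefore overstate your case.

Pick layers both ways. Over many network-region pairs, correlate relative depths between participant halves for each metric, then correlate the metrics with each other. If that last correlation falls well short of both others, the layers depend on your method. Stick to the shared finding, even if it is only that primary cortex matches shallower layers than non-primary cortex.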